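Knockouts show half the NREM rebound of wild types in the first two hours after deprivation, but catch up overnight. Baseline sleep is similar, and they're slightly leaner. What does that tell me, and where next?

It suggests that the knockouts repay lost sleep more slowly, with the homeostat largely intact. They may be too aroused or hungry to settle, or they may build pressure more slowly.

1. Check NREM delta power in early recovery, normalised to each mouse's baseline. A normal rise with delayed sleep points to competing arousal, a smaller rise to weaker build-up, and a larger one to deeper sleep compensating.
2. Confirm that both genotypes lost equal sleep, then compare latency and bout length.
3. Score feeding during recovery, since deprivation can cause weight loss despite free chow, and leaner mice may eat first. This varies between labs, so check intake and weight against time-matched baselines. If they do eat first, measure body composition, and repeat with supplemental food or near thermoneutrality, about 30°C.
4. Run two, four and six hours of deprivation in littermates to test build-up, adding corticosterone if they settle slowly.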